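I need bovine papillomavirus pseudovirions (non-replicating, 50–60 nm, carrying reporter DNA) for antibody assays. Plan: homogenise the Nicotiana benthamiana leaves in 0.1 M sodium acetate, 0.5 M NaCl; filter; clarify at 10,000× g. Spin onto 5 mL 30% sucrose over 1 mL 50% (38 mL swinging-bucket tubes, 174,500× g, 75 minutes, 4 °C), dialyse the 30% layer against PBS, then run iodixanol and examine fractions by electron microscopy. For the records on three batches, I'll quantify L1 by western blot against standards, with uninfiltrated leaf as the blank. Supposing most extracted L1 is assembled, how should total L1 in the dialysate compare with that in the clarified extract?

Only the 30% layer is being dialysed, so recovery depends on where the particles stop. Papillomavirus capsids, at roughly 1.3 g/mL, are denser than 50% sucrose, at about 1.2 g/mL. The cushion slows them sharply but cannot float them.

Is 75 minutes enough to get them there? At roughly 150–300 S, depending on DNA content, they should cross the centimetre or so of cold 30% sucrose in around 30–60 minutes. Particles starting low in the tube, especially filled ones, therefore have time to reach the interface or enter the cushion, and some may pellet. Late arrivals will remain in the 30% layer.

Total L1 in the dialysate should thus be substantially below that in the clarified extract, even with good assembly. The shortfall depends on how much interface is collected, and will fall disproportionately on the DNA-containing particles you want.

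Collect the interface and 50% cushion along with the 30% layer, and resuspend any pellet. For the first batch, blot these and the supernatant separately, correcting for volume, before discarding anything.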